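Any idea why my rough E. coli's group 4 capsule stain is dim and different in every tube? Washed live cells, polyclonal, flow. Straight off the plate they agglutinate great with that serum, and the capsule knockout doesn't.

My best bet is that you're washing the capsule off. Group 4 capsule can be loosely held, especially on rough strains, so each tube loses a different amount. Your agglutination test skips those washes.

Try fixing before any washing. Pellet once gently, resuspend in PBS with 0.5% formalin (about 0.2% formaldehyde), agitate overnight at room temperature, then wash and stain. If your capsule has free amino groups, formaldehyde probably crosslinks it in place, and polyclonal binding can survive this. Other capsules may not benefit, so compare live and fixed cells, including your knockout.

To check for shedding, agglutinate the same live suspension before and after washing. If the reaction fades and fixing doesn't help, stain gently suspended plate growth without prewashing, use one gentle spin before the secondary, then dilute and run. Directly labeled antibody would let you skip spins entirely.

If washed cells still agglutinate well, look at a stained sample under the microscope. The serum may be clumping your brightest cells out of the gate, so try fewer cells and retitrate. If your flow cells come from broth, compare plate growth too, since expression can differ.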